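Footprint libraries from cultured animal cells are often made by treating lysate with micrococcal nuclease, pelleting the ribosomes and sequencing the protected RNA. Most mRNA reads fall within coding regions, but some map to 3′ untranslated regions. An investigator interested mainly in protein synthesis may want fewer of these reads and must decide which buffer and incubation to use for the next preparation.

Most people would first raise the salt to dislodge complexes that are not translating. With mild micrococcal nuclease treatment, this tends to backfire. Footprints in 3′UTRs withstand salt but are more easily digested than coding footprints, and their share is higher at 350 mM than at 100 mM. Salt may protect them by slowing the enzyme, although this is unproven.

Choose salt, dose and time together as one digestion condition. To reduce the signal, use 100 mM KCl or NaCl, or digest more heavily, for example with sixfold more enzyme for 2.5 hours. RNase I yields roughly tenfold fewer such reads, but has its own biases.

Divide a lysate and run an enzyme series at each salt concentration. Assess digestion from gradient profiles, fragment lengths and the proportion of 18S rRNA reads, then divide 3′UTR reads by all mRNA reads. Equal units need not produce equal cutting.

The supporting evidence comes from a single laboratory, and others report mixed results. Confirm the effect locally, particularly with gradient-purified monosomes, and do not extend it to higher salt.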